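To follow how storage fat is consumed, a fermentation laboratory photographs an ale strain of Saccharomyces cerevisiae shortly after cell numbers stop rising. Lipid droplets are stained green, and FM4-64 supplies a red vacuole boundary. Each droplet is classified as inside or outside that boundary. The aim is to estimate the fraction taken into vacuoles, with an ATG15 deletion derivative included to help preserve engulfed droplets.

Allow roughly 3 hours of chase, and calibrate each strain separately. Red signal marks wherever dye currently sits: first the surface, then endosomes, then the vacuole. The boundary is thus valid only when the chase outlasts transport. Early stationary phase slows transport, making the log-phase half hour inadequate, and losing Atg15 slows it further, often beyond 3 hours. Evidence is sparse and ale strains may differ, so compare rims with transmitted light at 3, 4 and 5 hours, at matched culture age. Take the earliest dependable time or, failing that, define the boundary independently.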